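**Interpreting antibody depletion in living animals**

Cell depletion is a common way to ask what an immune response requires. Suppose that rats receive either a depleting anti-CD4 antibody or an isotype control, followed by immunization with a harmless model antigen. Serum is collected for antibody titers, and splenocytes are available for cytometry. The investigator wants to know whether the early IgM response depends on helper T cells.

A quick conclusion would blame any fall in IgM on lost T-cell help, although the treatment may also have removed responding B cells. CD4 is present on most marginal zone B cells in rat spleen, and on nearly half it reaches roughly T-cell levels. Mouse experience gives no warning, because the corresponding mouse cells lack it.

Measure this subset before assigning a cause. In both groups, count marginal zone cells as CD45RA-positive and HIS57-bright, and confirm with an IgM-high, IgD-low gate. Count follicular cells separately, since they should be spared and can obscure a loss within total B cells. Require CD3 or TCR staining to identify T cells. Multiply each population's fraction of live splenocytes by the viable count per spleen.

If marginal zone numbers fall too, the experiment cannot attribute the effect to T cells alone. Such depletion is predicted from staining and has not been measured directly. Staining untreated splenocytes with the depleting clone will show whether it binds these B cells in the strain being used.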